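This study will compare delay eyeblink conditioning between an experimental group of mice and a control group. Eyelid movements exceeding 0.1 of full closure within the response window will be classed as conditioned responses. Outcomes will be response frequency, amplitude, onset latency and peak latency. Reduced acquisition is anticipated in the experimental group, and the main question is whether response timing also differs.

Anecdote suggests that this criterion includes random movements, which could conceivably make weaker learners appear mistimed. We will therefore plot amplitude against latency and fit both latencies with and without trial amplitude. Because adjustment may obscure real deficits, we will estimate each group's false share as its stimulus-free detection rate over its cued rate, using identical settings and no baselines prescreened for stillness. The unadjusted fit will be primary if the fits agree or false detections are rare. If weaker learners have the higher share and adjustment reduces the difference, the adjusted fit will lead, with both reported.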